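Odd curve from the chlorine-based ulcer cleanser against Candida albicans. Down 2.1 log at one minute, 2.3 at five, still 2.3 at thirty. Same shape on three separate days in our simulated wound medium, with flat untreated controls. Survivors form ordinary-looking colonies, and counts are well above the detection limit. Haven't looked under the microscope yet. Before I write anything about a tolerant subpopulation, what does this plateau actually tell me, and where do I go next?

My best bet is that the medium uses up the available chlorine within the first minute or so. Proteins, peptides and amino acids consume it quickly, so your thirty-minute exposure may really be a one-minute exposure. The plateau shows that killing stops, but doesn't yet show that the survivors are different. Clumping comes next, since Candida aggregates shelter their inner cells, and tolerance comes third.

I'd work in this order:

1. Repeat the run and split it at five minutes. Give one portion fresh cleanser, give another fresh cells at the original density, and leave the third alone. Neutralise with validated thiosulfate and count five minutes later. If the new cells survive and the second dose restarts killing, the chlorine was spent. If the new cells die while the original survivors persist, suspect shielding or tolerance.
2. Measure free and total chlorine with DPD at one, five and thirty minutes, alongside cleanser in buffer. Dilute into range, because excess chlorine bleaches the colour, and read promptly, because chloramines creep into the free reading.
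3. Look at wet mounts of the inoculum and the cells in medium that same day. Serum at 37°C encourages germ tubes and clumping. If you see either, use an overnight YPD culture grown at 30°C, washed twice, vortexed well and added just before dosing.
4. If chlorine remains active and the cells are dispersed, regrow several survivors and retest them beside the parent. The same curve would fit reversible phenotypic tolerance, while consistently less killing suggests a heritable change. Comparing exponential and stationary cultures is then worthwhile, as stationary cells withstand oxidants better.

If it is depletion, vary the organic load or the ratio of cleanser to medium, and the plateau should move accordingly. That is a useful result, because it bears on irrigation volume and reapplication.

The load's composition can matter more than its total protein, probably because peptides and red cells consume chlorine more readily than albumin does. Low albumin alone can overstate killing relative to exudate, while high albumin plus red cells can understate it. Try including a final 2 g/L peptone plus 0.3 g/L albumin, counting any broth in the inoculum. That roughly mimics 10% acute exudate for bacteria, but for Candida and ulcers it needs checking against real ulcer fluid.

For now, give the medium's recipe and write that "killing was rapid, reaching a plateau of 2.3 log by five minutes in simulated wound medium."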